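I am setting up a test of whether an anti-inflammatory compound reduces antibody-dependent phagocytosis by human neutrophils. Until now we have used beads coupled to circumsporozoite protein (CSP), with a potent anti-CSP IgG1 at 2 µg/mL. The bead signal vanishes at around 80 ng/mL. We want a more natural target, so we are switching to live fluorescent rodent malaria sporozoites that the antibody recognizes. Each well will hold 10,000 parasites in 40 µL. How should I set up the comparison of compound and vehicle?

Choose a new antibody dose before testing the compound, and look for it in the low ng/mL range. A potent antibody can promote sporozoite uptake at doses a hundredfold or more below those that work clearly on beads. At 2 µg/mL, excess antibody could hide partial inhibition and might injure the parasites directly.

First, titrate with vehicle-treated neutrophils. Put the highest dose close to your bead cutoff, giving 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL, and add wells without antibody. Keep the low doses even though they would do nothing on beads.

For each well, give the parasites 25 minutes with antibody at 37°C. Add an equal number of neutrophils, spin them together, allow 25 more minutes, and read uptake.

Keep your 40 µL volume and parasite count exact, since antibody can run short. The number of IgG molecules available to each parasite is about 4 × 10⁶ × ng/mL × µL ÷ parasite count, or 64,000 at 4 ng/mL. Stay with either salivary gland or midgut parasites, as the latter tend to be engulfed more easily.

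Next, inspect the curve. This starting range is extrapolated from limited evidence, so your pilot has to locate the midpoint. Dilute further if all doses give similarly high uptake. Go higher, with viability checks, if the response is still climbing at 100 ng/mL. Repeat with finer steps around the midpoint.

Verify that an Fc-silent version, such as N297G, gives background uptake. As material permits, stain parasites with anti-human IgG and assess their survival at the highest dose without neutrophils.

Finally, compare compound and vehicle at an antibody dose near the live midpoint, where a loss of function has room to show. Use the same donor and parasite preparation for both, and give each treatment its own no-antibody wells.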